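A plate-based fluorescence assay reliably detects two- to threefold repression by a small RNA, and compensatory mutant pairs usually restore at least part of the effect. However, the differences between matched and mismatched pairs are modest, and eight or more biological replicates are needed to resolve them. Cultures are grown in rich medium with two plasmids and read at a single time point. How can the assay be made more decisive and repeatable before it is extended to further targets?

The biggest gain will probably come from stronger mutations. With only two- to threefold repression, any residual pairing in the mismatched combinations leaves little to resolve. Swap three or four central G-C pairs where the duplex allows, checking that neither RNA refolds and the ribosome-binding site is untouched. If the mismatches are already inactive and rescue is the weak part, use fewer changes and check the mutant sRNA's abundance by northern blot. If a compensated reporter still responds to wild-type sRNA, search its leader and early coding region for a second match to the same sRNA bases. An unchanged second site can blur the switch, so compensate any candidate both alone and together with the first.

Next, widen the range by keeping the sRNA in excess. Use a strong inducible sRNA promoter, a low-copy or chromosomal reporter, and a host lacking the native sRNA.

To reduce scatter, switch to a defined medium such as supplemented M9 or MOPS, which has much lower autofluorescence. Start from fresh transformants, dilute precultures to the same density, avoid edge wells, and read OD and fluorescence every 10 to 15 minutes. Compare cultures over the same OD window, because a fixed time confounds repression with growth. Subtract a nonfluorescent control and normalise each reporter to its own empty-vector control.

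Trial these changes on one established pair, with all combinations on each plate across three days, and test the sRNA-by-reporter interaction on log-transformed values. Three or four replicates should then often suffice. If scatter persists, flow cytometry will show whether plasmid loss or mixed populations are responsible.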